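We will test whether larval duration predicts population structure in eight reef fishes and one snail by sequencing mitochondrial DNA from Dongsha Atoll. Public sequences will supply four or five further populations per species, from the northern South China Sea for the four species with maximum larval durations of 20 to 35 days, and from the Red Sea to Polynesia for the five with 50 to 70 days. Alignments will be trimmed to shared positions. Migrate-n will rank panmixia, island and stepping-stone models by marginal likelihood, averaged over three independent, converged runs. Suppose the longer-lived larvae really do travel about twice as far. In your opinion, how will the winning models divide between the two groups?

Migrate-n responds to how mitochondrial lineages are shared among the sampled sites. That depends on dispersal relative to the distances between them, along with population size and history. Panmixia tends to win when the samples are effectively indistinguishable.

Here, sampling distance is completely confounded with larval duration. The short-duration species span roughly several hundred to a thousand kilometres of one sea, while the long-duration species span more than 15,000 kilometres. To cancel the assumed dispersal advantage, their sites would need to be only twice as far apart. They are likely to be at least ten times as far apart, leaving the better dispersers with roughly five times as many dispersal steps between samples, or more.

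History pushes the same way. The broad transects cross the Red Sea entrance and the Indian–Pacific divide, where old lineage breaks are common. Within the northern South China Sea, a few weeks of drift and modest exchange per generation can homogenise mitochondrial DNA. If larval duration had no effect at all, the widely sampled species would still look more structured. Converged runs would simply reproduce that contrast.

The likeliest division is therefore the reverse of the biological expectation. Stepping-stone models should win for most of the five long-duration species, and panmixia, or sometimes a high-migration island model, for most of the four short-duration species. This would not show that longer larval life restricts dispersal. Testing duration requires sampling both groups at the same sites, or at least comparing differentiation over matched distances and barriers.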